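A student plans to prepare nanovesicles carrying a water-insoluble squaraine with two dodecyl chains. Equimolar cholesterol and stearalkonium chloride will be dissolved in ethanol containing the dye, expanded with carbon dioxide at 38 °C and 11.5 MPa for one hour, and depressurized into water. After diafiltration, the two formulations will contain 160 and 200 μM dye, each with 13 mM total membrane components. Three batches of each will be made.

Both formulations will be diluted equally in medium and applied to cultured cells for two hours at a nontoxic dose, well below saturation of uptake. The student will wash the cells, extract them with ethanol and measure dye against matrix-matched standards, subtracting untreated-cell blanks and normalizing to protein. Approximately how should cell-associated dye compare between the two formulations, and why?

I start with the loading: 160 and 200 μM dye in 13 mM membrane components are about 1.2 and 1.5 mol%. Equal dilution gives the cells the same amount of carrier, with 25% more dye in one case.

Could the bulky dye disturb packing enough to change vesicle size or charge, and hence uptake? I am comparing roughly one dye per 81 membrane molecules with one per 65. That extra 0.3 mol% is tiny beside 50 mol% each of cholesterol and cationic surfactant, which set the packing and charge. Cancelling the difference would require vesicle uptake to fall by 20%, which seems unlikely from so small a change.

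I also wonder about self-quenching at the higher loading, but ethanol extraction disperses the dye, and matrix-matched standards cover the cell background. Uptake is well below saturation, and any depletion of the medium or dye transfer to serum proteins over two hours should affect similar fractions of both formulations.

I therefore expect about 1.25 times as much cell-associated dye per milligram of protein with the 200 μM formulation, because cells bind and internalize similar numbers of vesicles, each carrying about a quarter more dye.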